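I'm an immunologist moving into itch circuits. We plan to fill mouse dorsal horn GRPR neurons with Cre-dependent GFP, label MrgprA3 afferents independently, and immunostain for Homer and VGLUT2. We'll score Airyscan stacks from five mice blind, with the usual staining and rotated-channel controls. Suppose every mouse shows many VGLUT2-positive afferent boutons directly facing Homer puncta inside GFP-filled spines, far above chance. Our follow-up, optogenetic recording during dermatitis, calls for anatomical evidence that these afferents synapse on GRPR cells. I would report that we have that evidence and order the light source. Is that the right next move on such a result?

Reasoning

The claim needed is that MrgprA3 afferents form synapses on GRPR neurons, and the observation is a labelled bouton facing a postsynaptic marker inside a labelled cell. Airyscan cannot resolve the synaptic cleft, so simple contact in the crowded superficial dorsal horn would be weak evidence. Here, however, Homer marks an excitatory postsynaptic density, its position within a GFP-filled spine assigns it to the GRPR cell, and VGLUT2 identifies the facing profile as a glutamatergic terminal.

The punctum could occasionally belong to an unlabelled bouton nearby, particularly because local excitatory interneurons also express VGLUT2. That might inflate the count, but the independent afferent label establishes the identity of the scored bouton, and occasional misassignment is unlikely to produce many directly facing pairs in every mouse. Channel rotation addresses coincidence from density, while blind scoring and staining controls address observer bias and spurious signal.

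Confusion between the two populations would matter if both labels depended on Cre, but the afferents are described as independently labelled. A further possibility is that the synapses exist yet are weak, or change during dermatitis. Those are questions for the recordings and do not undermine the anatomical prerequisite. Electron microscopy would add ultrastructural certainty with little prospect of changing the decision.

On this result, a direct connection is very likely. It is reasonable to report anatomical evidence for excitatory synapses from MrgprA3 afferents onto GRPR neurons and to order the light source.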